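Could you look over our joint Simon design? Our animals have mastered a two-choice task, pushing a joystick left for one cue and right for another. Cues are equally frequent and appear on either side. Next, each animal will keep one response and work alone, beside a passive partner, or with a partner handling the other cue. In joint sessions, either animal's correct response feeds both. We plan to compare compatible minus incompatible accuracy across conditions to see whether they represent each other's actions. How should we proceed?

Establish that each animal withholds its response to the other cue before you rely on the solo condition. Two-choice training rewards acting on every trial. An animal that carries on doing so with one response scores 50% at both compatibility levels. That forced zero can make a joint effect look social and even yield a significant interaction.

1. For every animal and condition, tabulate absolute accuracy, the response rate to its own cue (H), and the rate to the other cue (F). With your balanced cues, accuracy = (H + 1 − F)/2. If both rates are near one, the control is uninformative. Animals that already withhold selectively need no retraining.
2. Otherwise, teach go/no-go with central cues. Begin with forced-correct trials, then permit errors, rewarding correct responses and correct withholding.
3. Extend the wait from about one second to the full test window, advancing after two consecutive 40-trial blocks at 80% correct.
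4. Require eight correct out of ten in a refresher before each session, and confirm that H stays well above F during testing.
5. Run solo sessions with and without rewards for withholding, in counterbalanced order. The rewarded version matches your joint feeding rule.
6. Collect all conditions after training and compare compatibility effects with a binomial mixed model.

If the effect now appears alone, it does not require a partner. Consider a single button too, since a directional push is itself spatial, although that explanation is untested. If the effect remains exclusively joint, add a matched nonsocial control to exclude spatial referencing. If withholding fails and you cannot retest, report that the data cannot establish co-representation, which does not show that it is absent.

Support for retraining is limited, results vary between labs, and earlier training may carry over. Check your own animals' response rates and solo effects before and after.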